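In magnesium-free buffer, cultured intestinal glands can let go of their dish, probably because their adhesion proteins need the ion. Less hormone is then recovered from attached cells, so the percentage apparently secreted can rise.

Similarly, rinsing an array of printed gene-delivery spots can put genes in the wrong places, possibly by carrying vector or loosely attached cells between spots. In each case, material that shifts can imitate a biological result.

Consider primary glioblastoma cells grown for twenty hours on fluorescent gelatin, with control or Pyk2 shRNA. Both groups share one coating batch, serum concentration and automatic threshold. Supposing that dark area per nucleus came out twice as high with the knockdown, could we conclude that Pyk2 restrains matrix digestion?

This inference also requires a lightly anchored layer to resist displacement. Gelatin corresponds to the glands or printed spots, and cell traction to the disturbing liquid. Displaced gelatin leaves darkness, so the score could double even while digestion fell.

Pyk2 knockdown can make these cells tear an otherwise serviceable coating, probably by raising tension. Gentler washing would not remove that force. Inspect raw images from both groups blind, and score sharp gaps adjoining bright folds separately, excluding gaps and folds before background correction and thresholding. For doubtful gaps, repeat with the metalloprotease inhibitor GM6001: digestion should largely disappear, while tears should persist. If the two remain inseparable, report the condition as unquantifiable.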